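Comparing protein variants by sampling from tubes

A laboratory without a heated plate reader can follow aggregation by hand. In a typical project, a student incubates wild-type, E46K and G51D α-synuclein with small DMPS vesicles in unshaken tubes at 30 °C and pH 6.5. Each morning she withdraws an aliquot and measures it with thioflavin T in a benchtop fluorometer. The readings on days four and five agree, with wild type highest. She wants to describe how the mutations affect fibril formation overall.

Such readings arise because wild type levels off quickly, whereas slow variants can lag or stall for 200–300 h before becoming some fifty times brighter than it. Agreement between consecutive days therefore cannot establish an endpoint. Sample for no less than 400 h, and prepare enough material for 600 h. Keep wild type under 1% of the instrument's range to leave room for late increases. Because structure evolves even during steady fluorescence, take an initial circular dichroism spectrum, then spectra and electron micrographs every 200 h. This schedule rests on limited evidence, so extend it if changes continue.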